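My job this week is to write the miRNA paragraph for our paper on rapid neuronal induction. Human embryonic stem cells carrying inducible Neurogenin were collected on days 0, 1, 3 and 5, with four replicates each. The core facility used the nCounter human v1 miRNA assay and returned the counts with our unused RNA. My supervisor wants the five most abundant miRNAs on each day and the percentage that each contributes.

A percentage depends on everything in the denominator, so I first need to know whether anything large is missing. I expect the miR-302 family early and miR-124 late. The v1 assay can fail to register miR-124 even when qPCR suggests it is the main species. Leaving out a share f multiplies all the others by 1/(1 − f), and because f would grow during induction, my trends would be distorted too. Neither renormalizing nor validating the top five would expose that.

Here is my order of work.

1. I write down the expected miRNAs for each day and compare them with the probe list and unfiltered counts. Any that are absent or near background get priority for qPCR, and miR-124 is included in any case.

2. I choose at least two anchors that both platforms can quantify. miR-302a and miR-96 are candidates. They may change over time, but must be well above background wherever I use them. I add miR-9 and miR-103 to check agreement.

3. I normalize the counts to the positive controls and run qPCR on the returned RNA. For detected miRNAs, I compare panel fold changes with ΔΔCq results referenced to 5S rRNA.

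4. For an abundant miRNA that the panel missed, I calculate target counts = anchor counts × 2^(Cq of anchor − Cq of target), separately for every anchor, replicate and day. A target three cycles earlier than its anchor gets eight times the anchor's counts.

5. I average the anchors' estimates within each sample, overwrite the failed reading, and recalculate totals, percentages and ranks. Every figure identifies that value as qPCR-derived.

6. I report how far the anchors disagree and repeat the ranking with each alone.

The conversion assumes similar reverse transcription, near-doubling per cycle and representative anchor probes. Matching fold changes cannot prove all that, so exact percentages would need synthetic standards for target and anchors.

The evidence for this blind spot is limited and its cause is unknown. I can test it by running synthetic miR-124 on the panel. If our counts track miR-124 properly, or qPCR finds it scarce, I keep the original table.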